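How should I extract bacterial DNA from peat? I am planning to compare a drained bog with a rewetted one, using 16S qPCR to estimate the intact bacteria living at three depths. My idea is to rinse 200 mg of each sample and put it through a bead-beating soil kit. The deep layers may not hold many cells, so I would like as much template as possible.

Try collecting the cells before you beat them. In soil, compost, sludge and sediment, doing so recovers more intracellular DNA from recently added bacteria, on average, than whole-sample lysis. For peat it is only worth testing: findings vary among labs, and long-established cells may be harder to dislodge.

I would start from the soil procedure, in which putting the solids back improves yield. Give 200 mg a 5-minute wash in 1800 µL of PBS containing 5 mM EDTA. Follow with 5 minutes in 200 µL of 0.125% trypsin, plus 5 more after adding 50 µL of 0.125% trypsin inhibitor. Spin each of the two washes at 500×g for 10 minutes, then the combined supernatants at 10,000×g for 30 minutes, always at 4 °C.

From each bog, extract triplicates of pellet alone, pellet plus peat, and rinsed peat lysed whole. The rinse stops extracellular DNA from flattering your usual method. Measure native 16S neat and diluted, since peat extracts often inhibit PCR. Switch to the better separated version if it wins, and otherwise stay with your plan.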